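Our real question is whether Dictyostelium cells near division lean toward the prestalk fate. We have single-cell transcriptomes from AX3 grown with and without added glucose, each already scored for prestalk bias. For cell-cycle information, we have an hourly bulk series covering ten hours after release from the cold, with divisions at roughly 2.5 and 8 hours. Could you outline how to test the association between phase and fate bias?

Build your phase score from hours 5–7 versus hour 3, because this choice can determine the sign of the association. The conspicuous first division is a poor guide to normal M/S expression, and growth transcripts are at their height as it ends. A score based on it could attribute the fate bias of G2 cells to dividing cells.

Drop hours 0–2 from the comparison, and take genes that reach their maximum at 5–7 hours and significantly exceed their 3-hour level. Those times are provisional. Verify them by testing each hour's peaking genes for hypergeometric overlap with cytokinesis and growth cluster markers from your glucose-fed cells, counting only genes measured in both datasets. The resulting score should decline by hour 8 and owe little to ribosomal genes.

Next, remove genes shared with the prestalk score, and regress prestalk bias on M/S score within each medium, accounting for replicate culture.

Interpret the low-glucose result cautiously, since those cells can express M/S genes while apparently stalled in late G2. Confirm actual cycling with a PCNA reporter.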